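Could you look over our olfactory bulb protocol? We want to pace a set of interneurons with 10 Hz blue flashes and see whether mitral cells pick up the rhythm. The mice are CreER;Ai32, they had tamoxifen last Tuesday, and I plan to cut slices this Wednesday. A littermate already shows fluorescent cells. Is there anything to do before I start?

Postpone until at least three weeks after tamoxifen. At eight days, glowing cells may barely depolarize, probably because opsin is still accumulating. That guideline comes from one spinal line, so check yours by plotting peak photocurrent (500 ms light, −70 mV) against days since injection.

Next, count spikes per flash from rest at 0.1, 2 and 10 Hz using your experimental illumination. Even constitutively expressing populations range from faltering at 2 Hz to following 10 Hz, and the reasons are untested. Attempt pacing only at rates your interneurons demonstrably follow.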